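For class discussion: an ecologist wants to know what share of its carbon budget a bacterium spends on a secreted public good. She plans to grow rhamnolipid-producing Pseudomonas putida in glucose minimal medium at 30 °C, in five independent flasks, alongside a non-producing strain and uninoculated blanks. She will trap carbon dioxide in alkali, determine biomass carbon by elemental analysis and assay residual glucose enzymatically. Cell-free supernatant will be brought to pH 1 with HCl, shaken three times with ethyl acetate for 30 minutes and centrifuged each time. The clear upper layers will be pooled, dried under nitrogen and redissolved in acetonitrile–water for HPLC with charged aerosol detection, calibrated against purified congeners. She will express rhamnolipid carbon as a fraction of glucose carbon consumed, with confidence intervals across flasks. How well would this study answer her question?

A carbon fraction is only as accurate as its numerator and denominator, so each needs tracing back to what is measured. Charged aerosol detection responds nonlinearly and varies with solvent composition, but calibration against purified congeners on the same method handles this. Chromatography and the non-producing strain should expose interfering lipids, while the uninoculated blanks account for background carbon dioxide and abiotic glucose loss.

The standards, however, apparently go straight to the instrument, whereas the samples undergo acidification, extraction and drying. Protonating rhamnolipids helps them enter ethyl acetate, and three extractions should transfer most dissolved material. Yet pH 1 is harsher than protonation requires, and these molecules contain ester and glycosidic bonds. Hydrolysis may be modest at room temperature, but contact lasts at least ninety minutes, and acid carried in wet solvent can concentrate during drying. Acid-precipitated material may also lodge with protein at the interface, which is left behind when only clear layers are collected. Either loss would lower the numerator alone. All five flasks would share the bias, giving narrow intervals around an underestimate, and the non-producer has no product with which to reveal it.

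The denominator has a separate weakness. Pseudomonas putida oxidises glucose in the periplasm and can release considerable gluconate and 2-ketogluconate. The enzymatic assay counts that glucose as consumed, although its carbon remains in the medium. The stated ratio would still be a valid yield, but it could understate the share of carbon actually taken up. A gap in the carbon balance would not distinguish these acids from lost rhamnolipid.

The study should answer her question reasonably well with two precautions. First, spike known congeners into non-producer supernatant and carry them through the whole procedure, correcting for recovery or using milder acidification if losses appear. Second, measure the two sugar acids at harvest and subtract their carbon from the denominator. I am fairly sure both biases would run downward, but their size remains uncertain.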